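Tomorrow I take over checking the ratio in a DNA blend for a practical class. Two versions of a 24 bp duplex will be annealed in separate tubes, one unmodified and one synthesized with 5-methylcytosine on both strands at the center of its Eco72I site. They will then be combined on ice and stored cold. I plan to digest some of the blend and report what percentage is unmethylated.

Cut fractions mislead when hemimethylated duplexes are present, because Eco72I partly cuts them. These stocks are annealed separately and never melted together before digestion, so every duplex has two methyl groups or none. The ordinary reading applies.

I'll digest the blend and the unmodified stock with 1.8 units per pmol for 16 hours at 37 °C, which leaves fully methylated DNA almost intact, and run a denaturing gel. Once the unmodified stock shows complete cutting, I'll divide the blend's product signal by its total lane signal and report that as the unmethylated share.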